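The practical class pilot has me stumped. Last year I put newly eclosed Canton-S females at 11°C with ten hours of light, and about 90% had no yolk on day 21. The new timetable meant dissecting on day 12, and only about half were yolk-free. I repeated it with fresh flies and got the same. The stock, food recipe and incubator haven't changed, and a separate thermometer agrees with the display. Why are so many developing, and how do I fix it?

My best bet is the earlier dissection day. Arrest at 11°C isn't an immediate stop: around half of females can begin depositing yolk in the first two weeks, then stall and probably resorb it, leaving yolk rarest at about three weeks. The same cohort can therefore look less dormant on day 12 than on day 21. Getting the same result twice fits that, though it doesn't prove it.

The simplest fix is to put the flies in the cold nine days earlier, so that they reach day 21 on the class date. Don't add extra weeks for safety, because arrest weakens again and yolk can be back in many females by six weeks. To confirm the cause, set up one cohort and dissect about 40 females on day 12 and another 40 on day 21, drawn from several vials. Record the most advanced stage in each. If the yolk-free fraction climbs back towards 90%, you have your answer. For a quicker clue, look at the day 12 ovaries: a few stage 8 or 9 chambers, some degenerating, fit a stalled start, whereas plenty of mature eggs suggest that the flies never arrested.

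If day 21 is also poor, the next suspect is time spent warm before chilling, since even several extra hours can let ovaries get started. Clear the bottles completely, collect within two to four hours and move the females straight onto prechilled food. After that, check that faint yolk is being scored as it was last year, and leave a logger beside the vials for a few days, because a spot reading misses warm spells when the lights are on. If all that checks out, try 10°C or a fresh Canton-S stock.

Should the timetable allow only twelve days of cold in total, have students score whether any chamber has reached stage 10, when the oocyte fills about half of it. That is an established alternative criterion and easier for beginners, but try it on your pilot flies first and don't compare it directly with last year's 90%. Include females kept at 25°C for four or five days on yeasted food, whose egg-filled ovaries make the contrast obvious.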